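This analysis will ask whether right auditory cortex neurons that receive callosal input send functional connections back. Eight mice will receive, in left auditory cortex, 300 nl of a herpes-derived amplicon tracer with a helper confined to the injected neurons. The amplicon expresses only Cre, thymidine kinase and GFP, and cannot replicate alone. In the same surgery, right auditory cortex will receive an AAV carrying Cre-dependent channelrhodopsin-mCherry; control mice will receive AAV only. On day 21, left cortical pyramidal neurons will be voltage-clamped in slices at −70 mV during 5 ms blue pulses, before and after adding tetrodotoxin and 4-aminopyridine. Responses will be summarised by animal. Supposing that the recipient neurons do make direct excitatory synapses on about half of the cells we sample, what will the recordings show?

Herpes toxicity deserves consideration because replicating tracers can kill recipient neurons well before day 21. Here, however, the helper stays behind, and recipients acquire an amplicon that cannot run the lytic programme. Even transient Cre expression permanently activates the AAV construct, and three weeks is reasonable for channelrhodopsin to reach callosal terminals. Damage is more likely around the left injection site, so recordings should come from healthy tissue beside it.

Another possibility is that AAV travels retrogradely into Cre-containing left neurons, producing local light responses that the AAV-only controls would miss. This requires both vectors in the same cell and that cell's survival despite helper-supported replication. With an ordinary, weakly retrograde serotype, it should contribute little, and checking for mCherry-positive cell bodies on the left would reveal it.

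Slicing separates the returning axons from their cell bodies, but channelrhodopsin-bearing terminals still release transmitter. Tetrodotoxin removes spike-dependent relays, while 4-aminopyridine allows light to depolarise those terminals sufficiently for direct release.

The recordings should therefore show inward excitatory currents beginning within a few milliseconds of light onset, and these should persist in tetrodotoxin plus 4-aminopyridine in roughly half of the sampled cells, perhaps slightly fewer if weak inputs are missed. Under the drugs, currents may be smaller or slower, and late polysynaptic components, including any responses in indirectly driven cells, should disappear. AAV-only mice should show essentially no response. That pattern would support a direct, functional return connection.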